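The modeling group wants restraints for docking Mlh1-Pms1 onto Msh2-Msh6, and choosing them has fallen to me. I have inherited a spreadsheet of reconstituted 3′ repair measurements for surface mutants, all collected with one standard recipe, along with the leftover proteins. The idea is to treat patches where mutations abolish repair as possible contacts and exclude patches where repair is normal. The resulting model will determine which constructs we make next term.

The exclusions worry me most. A mutant with a weakened contact could repair normally at 100 mM KCl, still using the endonuclease, and show its activation defect only nearer 140 mM. I could end up steering the model away from the real interface.

Before sending restraints, I will reconstruct each reaction's salt by summing concentration times volume over all additions, including protein buffers, and dividing by the reaction volume. Then I will retest the apparently normal mutants against wild type at equalized totals of 100 and 140 mM, limiting Exo1 so that repair requires Mlh1-Pms1. Nicking assays, lacking Exo1, RPA and polymerase, get identical totals. Since 140 mM is only thinly supported, I will confirm that wild type holds up and come down if it does not.

Each condition needs three or more experiments, scored as (mutant − background)/(wild type − background). Patches whose scores decline with salt stay on the candidate list, although that does not prove direct contact. I will consider excluding a patch only when its mutant passes both assays at both concentrations and works in cells.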